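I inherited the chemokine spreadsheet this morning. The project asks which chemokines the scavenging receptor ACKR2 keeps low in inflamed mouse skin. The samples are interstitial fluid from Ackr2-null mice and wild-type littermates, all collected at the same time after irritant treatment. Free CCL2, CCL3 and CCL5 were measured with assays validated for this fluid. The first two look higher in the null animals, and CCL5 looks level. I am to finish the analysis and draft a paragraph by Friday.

A free ligand can reveal a receptor's hold on it only to the extent that the intervention ends that hold. With a blocking antibody, the rise is roughly the bound pool times the fraction displaced, ignoring turnover, and that fraction can be high for one ligand and near zero for another. In such an experiment, I would have to preload the receptor with CCL5 and show that the antibody removes it before making anything of a level reading.

These mice are null for the receptor, though. No CCL5 can remain stuck on ACKR2, and all three chemokines have lost it equally. A displacement assay has nothing to test, so I will do the ordinary genotype comparison.

I will treat each mouse as one observation, compare log concentrations, and give null-to-wild-type ratios with confidence intervals. If the CCL5 interval is tight around one, I will write that losing ACKR2 has little effect on free CCL5 at this time point. Other routes may clear it quickly, so I will not claim that ACKR2 never binds it.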